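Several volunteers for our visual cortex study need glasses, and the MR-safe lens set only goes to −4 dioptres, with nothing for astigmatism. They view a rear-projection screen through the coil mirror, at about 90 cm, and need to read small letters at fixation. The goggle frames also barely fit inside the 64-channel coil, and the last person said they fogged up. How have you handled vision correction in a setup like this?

The best fix is to have volunteers wear their own soft contact lenses, including toric ones for astigmatism, which solves the prescription, fit and fogging problems together. Ask for clear lenses, since some cosmetic tints contain iron oxide, and remind people to blink between trials. For valuable participants who don't already wear them, an optometrist can fit daily disposables beforehand.

For everyone else, your set goes further than it seems. A screen at 90 cm needs about 1.1 dioptres less minus than a distance prescription for a relaxed eye, so a −4 lens should serve someone up to about −5. For astigmatism up to roughly 0.75 dioptres, use the spherical equivalent, which is the sphere plus half the cylinder. Volunteers over about 45 will often need +0.5 to +1 added to their distance prescription.

For stronger prescriptions or more astigmatism, have an optician make single-vision lenses for 90 cm in a slim, all-plastic frame with no metal screws or wire cores, and get your MR safety lead to approve them. If frames won't fit, lenses can be mounted on the coil close to the eyes, provided they are centred and the cylinder axis is kept correct. The roomier 20-channel coil, if you have one, is a fallback, but it costs cortical signal and is best used for everyone.

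With the current goggles, use anti-fog wipes, warm the lenses beforehand, leave a small gap at the cheeks and run the bore fan. If a face mask is worn, tape its top edge. Slightly thinner padding under the head can buy some clearance.

Get prescriptions at recruitment and try the correction at 90 cm outside the scanner. Then run a one-minute letter test in the bore at your real size and contrast, and check that the rims don't hide your peripheral stimuli. If people still struggle, enlarge the letters or use a colour-change task at fixation before excluding anyone.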